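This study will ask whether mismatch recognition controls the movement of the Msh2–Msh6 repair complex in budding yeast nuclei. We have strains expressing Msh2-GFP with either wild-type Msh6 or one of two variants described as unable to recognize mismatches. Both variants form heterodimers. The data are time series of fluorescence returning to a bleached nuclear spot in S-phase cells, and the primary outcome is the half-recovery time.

Each variant must pass two checks before its recovery is interpreted. First, replicate Msh2 pull-downs must show normal amounts of endogenous partners, including the replication clamp PCNA, per recovered heterodimer. Dimer formation cannot establish this, and losing a chromatin-bound partner could accelerate recovery regardless of mismatch recognition. Second, our own binding and repair assays must confirm the intended defect, since residual activity could explain unchanged recovery. Normal mobility in qualifying variants will count against a major role for recognition. If they disagree, we will suspect an additional defect in the one whose mobility changed.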